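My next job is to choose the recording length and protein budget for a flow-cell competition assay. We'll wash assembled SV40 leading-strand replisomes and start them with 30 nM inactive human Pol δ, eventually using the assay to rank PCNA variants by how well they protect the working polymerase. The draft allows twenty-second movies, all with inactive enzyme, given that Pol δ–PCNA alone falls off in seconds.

A protection ranking assumes that the competitor cuts synthesis short, and with wild-type PCNA it doesn't. Inactive Pol δ gets in only after the resident leaves. With T-antigen present that takes minutes, pauses and all, so twenty-second movies would miss many endings. Uninterrupted runs also measure longer with extra polymerase, active or inactive, which I could easily mistake for protection.

I therefore need three washed conditions for each clamp: no competitor, 30 nM active Pol δ and 30 nM inactive Pol δ. Altered clamps may behave differently from wild type, so each needs its own baseline. Otherwise, a clamp that simply lets go early would look vulnerable to competition.

I'll record until synthesis ends, and tabulate stopping times, uninterrupted runs and total lengths separately. I'll also reserve protein for helicase-only chambers, since inactive Pol δ modestly extends unwinding.

I'll budget for movies lasting many minutes and roughly triple the chambers. A clamp will count as permitting displacement only if inactive enzyme stops it ahead of its own baseline.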